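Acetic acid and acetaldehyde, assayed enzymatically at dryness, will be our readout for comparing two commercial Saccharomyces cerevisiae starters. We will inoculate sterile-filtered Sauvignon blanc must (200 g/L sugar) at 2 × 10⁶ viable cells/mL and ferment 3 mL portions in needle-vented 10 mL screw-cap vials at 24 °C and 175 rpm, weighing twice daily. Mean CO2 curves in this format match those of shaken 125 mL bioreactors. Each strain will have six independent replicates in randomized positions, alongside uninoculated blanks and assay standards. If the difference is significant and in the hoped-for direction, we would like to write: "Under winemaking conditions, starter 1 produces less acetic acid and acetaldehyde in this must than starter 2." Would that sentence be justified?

The sentence makes two claims: that the starters differ, and that the difference holds in winemaking. Independent replicates, randomization and assay standards support the first. The second rests on the matching CO2 curves, which show that the vials reproduce the fermentation rate of another small shaken vessel. Acetic acid and acetaldehyde carry so little of the carbon that either could change severalfold without visibly altering those curves.

A wine tank has very little gas contact for its volume and soon becomes essentially anaerobic. Each vial instead starts with about 7 mL of air over 3 mL of must. That air holds roughly 2 mg of oxygen, or over 600 mg per litre of must, compared with about 8 mg/L dissolved at saturation. Only part will dissolve, but shaking continually replaces what the yeast consume.

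Fermentation will release around 150 mL of CO2, enough to flush the headspace. However, flushing comes after early growth has been exposed to oxygen, and it fades near dryness, when air can return through the needle. With twice-daily weighing, a finished vial may shake for hours before sampling.

This matters because both compounds depend on yeast redox balance. Oxygen alters acetate production and promotes oxidation of ethanol to acetaldehyde, which is also volatile enough to be lost through the vent. Identical treatment does not cancel these effects, since strains can respond differently to oxygen and may finish at different times. The difference could therefore shrink or even reverse in a tank. Uninoculated blanks cannot reveal this, as they contain neither yeast nor the ethanol it produces.

The sentence would therefore not be justified. The supported wording is: "In shaken, needle-vented 3 mL fermentations of this must at 24 °C, starter 1 left less acetic acid and acetaldehyde at dryness than starter 2." Extending it to winemaking requires confirming both differences in larger, unshaken, airlocked fermentations with little headspace.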